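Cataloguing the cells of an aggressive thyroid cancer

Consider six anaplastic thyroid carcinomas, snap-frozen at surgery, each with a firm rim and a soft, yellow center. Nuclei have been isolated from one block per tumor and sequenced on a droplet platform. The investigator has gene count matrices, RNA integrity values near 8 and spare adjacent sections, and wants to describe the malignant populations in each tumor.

Set the mitochondrial ceiling near 50%, calculated as 100 × mitochondrial UMIs / total UMIs. Tissue dying inside the patient can yield mitochondria-rich nuclear profiles, so the customary 5% cutoff may erase most of a sample, including much of its malignant compartment. Cluster the retained nuclei, then subcluster any high-mitochondrial group and examine lineage markers and inferred copy number. Stain adjacent sections for cleaved caspase-3. Keep identifiable populations supported by tissue evidence, and remove low-complexity clusters lacking a lineage. The ceiling rests on limited evidence, so repeat key analyses with and without these nuclei.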